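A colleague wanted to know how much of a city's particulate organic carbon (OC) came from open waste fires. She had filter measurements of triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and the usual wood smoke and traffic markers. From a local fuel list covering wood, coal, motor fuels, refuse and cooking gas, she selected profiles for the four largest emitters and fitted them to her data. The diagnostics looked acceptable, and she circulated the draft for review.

The base run needs the cooking gas as well. Chemical mass balance fits all markers together, so triphenylbenzene cannot fix the waste contribution by itself. Gas exhaust can be very rich in PAHs relative to its OC. When its profile is missing, the solver can supply those PAHs by enlarging waste burning. Leaving out 1–2% of OC in this way can raise the waste estimate by one-third to two-thirds with hardly any movement in R² or χ², so her diagnostics offer little reassurance.

She should add an LPG or natural gas profile and calculate its share of each marker: its marker-to-OC ratio times its fitted OC, divided by the measured marker concentration. She should then compare every source across otherwise identical runs with and without gas. Overpredicted triphenylbenzene suggests that waste burning is absorbing another source, and a smaller unapportioned remainder does not show improvement.

The size of this effect rests on limited evidence, so she should report her own range. Gas can reasonably go if it explains little of every fitted marker.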